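Is the healthiest-looking plant the most resistant? Among Arabidopsis families infected with Verticillium, those that best keep their height can be the most colonised by the fungus. Development speed is probably the link, since slow families tend to be both more stunted and less colonised. When a score follows an incidental trait, its ranking can even run backwards.

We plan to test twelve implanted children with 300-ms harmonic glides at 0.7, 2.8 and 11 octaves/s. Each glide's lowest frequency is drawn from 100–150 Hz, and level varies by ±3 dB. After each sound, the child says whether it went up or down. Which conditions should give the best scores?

These conditions differ in more than the intended way, and the extra difference can reorder them. The resemblance to the plants is one of pattern only.

- The property sought is resistance there, and sensitivity to glides here.
- The score is retained stature there, and correct labels here.
- The incidental trait is development speed there, and overall pitch here.

The direction has to come from knowledge of hearing: people tend to call high sounds "up". The fastest glides reach about ten times their lowest frequency. Expect steep rises to score best, while steep falls may do worse than moderate ones, falsely suggesting that they are harder to detect.

Randomising the base leaves this bias in single-sound judgments, whereas odd-one-out largely avoids it. Follow a reference with its twin and its reversal, randomly ordered and spanning the same frequencies, and ask which differed. Add rates of 1.4 and 5.5 octaves/s to bracket thresholds near 2.5, fit each direction with ample room for lapses, and report threshold at d′ = 0.77.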